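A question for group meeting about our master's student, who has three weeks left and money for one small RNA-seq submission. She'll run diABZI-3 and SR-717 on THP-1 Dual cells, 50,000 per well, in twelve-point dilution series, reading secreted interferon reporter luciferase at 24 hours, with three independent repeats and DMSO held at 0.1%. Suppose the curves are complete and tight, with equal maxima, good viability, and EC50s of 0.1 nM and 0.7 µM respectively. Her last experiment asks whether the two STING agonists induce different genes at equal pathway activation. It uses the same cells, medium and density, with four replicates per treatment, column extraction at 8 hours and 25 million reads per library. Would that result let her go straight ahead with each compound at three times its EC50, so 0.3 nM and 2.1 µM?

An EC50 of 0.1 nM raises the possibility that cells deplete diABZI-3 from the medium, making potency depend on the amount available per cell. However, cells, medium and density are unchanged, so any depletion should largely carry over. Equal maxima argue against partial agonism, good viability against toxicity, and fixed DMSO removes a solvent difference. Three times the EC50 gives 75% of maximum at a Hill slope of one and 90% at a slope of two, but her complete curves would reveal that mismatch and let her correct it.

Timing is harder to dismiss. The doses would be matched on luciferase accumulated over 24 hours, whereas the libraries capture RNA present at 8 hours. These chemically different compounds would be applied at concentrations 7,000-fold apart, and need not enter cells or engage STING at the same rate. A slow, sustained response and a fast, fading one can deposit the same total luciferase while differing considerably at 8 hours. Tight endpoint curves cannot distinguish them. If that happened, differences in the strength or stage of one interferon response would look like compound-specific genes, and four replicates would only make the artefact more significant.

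How far from the proposed doses might a true match lie? Her 24-hour curves put no limit on that, so testing only the neighbouring doses could leave her choosing among pairs that all fail. The size of the shift cannot be calculated from what she has. It has been found experimentally that diABZI-3 can be around a hundredfold less potent at 8 hours than at 24, while SR-717 changes little. That is too narrow a basis for a correction factor, but it means 0.3 nM could barely activate the pathway by the time she extracts.

She should not go straight ahead. She should first repeat both twelve-point curves with an 8-hour readout, using threefold steps down from about 1 µM for diABZI-3 and 100 µM for SR-717, and confirm that both plateaus are defined. From those curves she can take the dose of each that gives 75% of maximum and run her four replicates with vehicle.

Since even early luciferase is an accumulated signal, she should check on aliquots of the extracted RNA that IFNB1 and IFIT1 are similarly induced before submitting it. This takes about a week of her three.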